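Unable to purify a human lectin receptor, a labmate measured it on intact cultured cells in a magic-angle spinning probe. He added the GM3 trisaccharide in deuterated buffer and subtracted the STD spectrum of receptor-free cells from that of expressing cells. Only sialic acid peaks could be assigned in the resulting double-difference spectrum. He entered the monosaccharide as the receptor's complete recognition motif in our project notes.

The entry is premature. Subtraction removes the cellular background, but hydroxyl contacts remain invisible and crowded galactose protons remain unresolved. The receptor could still depend on that galactose.

He should put the α2,6 linkage isomer and sialic acid's α-methyl glycoside through the same subtraction, matching cell density, ligand concentration and saturation time to a fresh parent sample. If all three bind, the monosaccharide is sufficient. If the parent alone binds, galactose and its linkage are probably required. A cell-binding competition assay should follow, because slowly released ligands can also appear silent.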